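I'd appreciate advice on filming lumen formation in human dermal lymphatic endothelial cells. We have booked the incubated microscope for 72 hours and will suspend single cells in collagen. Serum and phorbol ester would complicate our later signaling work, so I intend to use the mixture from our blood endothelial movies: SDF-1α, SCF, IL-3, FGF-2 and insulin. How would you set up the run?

Change the starting medium, or you will probably film cords forming and then apparently dismantling themselves. Keep your five factors and include 10 µM tubacin, 10 µM SB239063, 10 µM forskolin and 100 µM IBMX, which are meant to restrain regression. Apply this directly after gelation, begin recording, and exchange it for identical fresh medium at hour 48.

Vacuoles should give way to open lumens and connected branches over days two to three, without phorbol ester or VEGF-C. This rests on one group's imaging, so film a factors-only well alongside.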